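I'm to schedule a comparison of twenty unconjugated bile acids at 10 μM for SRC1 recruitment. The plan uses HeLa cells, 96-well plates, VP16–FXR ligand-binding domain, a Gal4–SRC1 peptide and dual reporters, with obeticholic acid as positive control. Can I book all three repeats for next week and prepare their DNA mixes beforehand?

That would commit every repeat to a pared-down complex. Parts that seem dispensable often help others make contact. I recall that trimming sugar tips from one antitrypsin variant abolishes an inner sugar's boost to protease binding, probably because it acts through them. My seemingly dispensable part is FXR's partner RXR, probably limiting in these cells. The control could respond weakly while milder agonists fail three times over.

Gal4's DNA binding doesn't remove the need for RXR here, so I'll book a pilot first: transfect, treat at 24 hours, read at 48. I'll test vehicle, obeticholic acid and chenodeoxycholic acid without added RXRα and with unfused plasmid at doses around 5 ng per well, balancing total DNA. Then I'll make the mixes with the lowest dose giving clear, repeatable responses.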